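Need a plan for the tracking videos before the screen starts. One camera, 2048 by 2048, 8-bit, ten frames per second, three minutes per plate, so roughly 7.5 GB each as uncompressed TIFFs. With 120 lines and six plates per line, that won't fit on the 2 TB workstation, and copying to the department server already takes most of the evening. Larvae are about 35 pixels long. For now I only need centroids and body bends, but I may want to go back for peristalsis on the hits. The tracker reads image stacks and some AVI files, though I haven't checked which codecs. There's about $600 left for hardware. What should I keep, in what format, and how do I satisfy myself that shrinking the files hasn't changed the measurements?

Keep every video at full resolution and frame rate, compressed losslessly, so peristalsis stays measurable. Your total is only 5.4 TB raw, so two 8 TB external drives, roughly $400 together, hold two copies even uncompressed.

- Record and track on the workstation, then archive overnight with ffmpeg as grayscale FFV1 in AVI. Expect roughly twofold compression, depending on noise.
- Test one file in your tracker. If it fails, decode to TIFFs when needed.
- Before deleting originals, confirm that decoded frame checksums match, using framemd5 with the same pixel format. Track five plates both ways too, expecting identical centroids and bends.
- Send only tracks, metadata and videos of hits to the server, and store the second drive elsewhere.

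Save timestamps and pixel scale separately, because conversion drops TIFF metadata.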